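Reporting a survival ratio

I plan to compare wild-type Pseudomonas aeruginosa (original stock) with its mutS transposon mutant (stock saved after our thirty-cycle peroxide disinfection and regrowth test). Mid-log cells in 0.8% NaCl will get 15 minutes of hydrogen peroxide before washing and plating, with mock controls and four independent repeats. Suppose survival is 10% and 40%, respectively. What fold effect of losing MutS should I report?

Dividing 40% by 10% gives us four, but to assign that to MutS we need strains that otherwise match. Here the wild type comes from the original stock, while the mutant has been through thirty rounds of peroxide killing and regrowth, which select for the very trait we are measuring.

Let's see whether that history is enough to matter. Losing mismatch repair raises mutation rates roughly a hundredfold or more, so a culture of around a hundred million cells holds plenty of variants. One that survives twice as well as its neighbours could rise from one in a million to about half the population in twenty rounds. With a fourfold advantage, we need only about ten. Thirty rounds could therefore account for the entire difference. Growing fresh mid-log cells removes temporary stress adaptation but keeps inherited changes, and our mock controls and four repeats all carry the same history.

We might also wonder about the transposon affecting neighbouring genes. That would require a sizeable effect on peroxide defence, which we have no particular reason to expect, so it is a much smaller concern than the known selection.

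We therefore cannot report any fold effect of losing MutS. We can say that the peroxide-passaged mutS strain survived four times as well as the unpassaged wild type, probably in large part through acquired mutations. To isolate MutS, we should compare the pre-cycling mutant stock, or a fresh mutant, with its matched parent and include a complemented strain. If restoring mutS in the passaged stock leaves survival near 40%, that would support acquired changes as the cause.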